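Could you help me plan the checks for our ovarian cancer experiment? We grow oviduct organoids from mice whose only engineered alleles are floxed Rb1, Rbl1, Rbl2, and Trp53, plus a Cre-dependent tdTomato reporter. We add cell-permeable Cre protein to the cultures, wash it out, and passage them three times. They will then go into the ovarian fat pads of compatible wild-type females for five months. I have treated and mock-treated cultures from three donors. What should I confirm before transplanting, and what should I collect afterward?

The ordinary comparison of treated and mock-treated cultures is right for your design.

RB family work needs a wider search when an animal carries both a Cre transgene and conditional alleles throughout its body. Pax8rtTA;TetOCre, for example, recombines in thymic epithelium without doxycycline even when the oviduct looks tight, and RB family inactivation can then produce fatal thymic overgrowth. With such mice, you would sample wherever the mutation could cause harm, above all the untreated thymus.

Your Cre, however, is a protein supplied in a dish. The donors have no Cre gene, and the recipients have no floxed alleles in their own tissues. You can proceed without a thymic leak survey.

1. Dissociate a sample of each culture and calculate tdTomato-positive live epithelial cells divided by all live epithelial cells. Compare treated with mock-treated cells within each donor. The mock cultures should be essentially negative.
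2. Test all four genes by PCR for deleted and intact floxed alleles. Give this step the most care, because a red cell has not necessarily recombined every locus.
3. If substantial intact allele remains, repeat the Cre treatment or sort the red cells, then genotype again. Confirm protein loss where you have reliable antibodies.
4. Check PAX8 and keratin staining to confirm tubal epithelial identity, test for mycoplasma, and freeze a sample of the passage you will graft.
5. Transplant equal cell numbers into age-matched recipients, assigning them randomly to treated or mock-treated organoids. Represent every donor in both groups.
6. Monitor weight, body condition, and abdominal swelling under your approved humane endpoints.
7. At necropsy, collect the graft with the ovary and oviduct, along with omentum, peritoneum, diaphragm, liver, lungs, and anything visibly abnormal. Use histology and tdTomato to confirm which lesions came from the recombined graft.

Once deletion and identity are confirmed, go ahead with the five-month experiment.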